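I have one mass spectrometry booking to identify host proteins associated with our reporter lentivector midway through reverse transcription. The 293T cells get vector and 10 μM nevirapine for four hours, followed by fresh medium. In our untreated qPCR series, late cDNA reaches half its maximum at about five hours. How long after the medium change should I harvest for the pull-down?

Borrowing the untreated timing is customary, but it assumes an immediate restart, and synthesis may remain depressed for hours. You could end up purifying mostly stalled or decayed complexes. First run a pilot with untreated, pulsed and continuously inhibited dishes, matching their medium changes. Quantify early and late cDNA at removal, every hour and next morning, all against one untreated reference. Harvest when pulsed late cDNA is clearly climbing above the inhibited control. If it only creeps upward, omit the pulse. Recovery is too poorly characterized to apply a standard correction.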